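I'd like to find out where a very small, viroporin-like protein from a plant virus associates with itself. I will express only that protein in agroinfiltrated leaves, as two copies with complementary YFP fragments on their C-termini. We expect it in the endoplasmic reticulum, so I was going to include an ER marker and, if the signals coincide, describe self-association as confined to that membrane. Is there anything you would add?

A quick match to the ER could make you write "confined" when different tags would show another organelle. The homodimer of P3a, another tiny viral membrane protein, is ER-associated with C-terminal tags and mitochondrial with N-terminal tags. Yours could shift too.

Make the N-terminal pair and image it alongside your C-terminal pair. Also express the protein by itself with full-length YFP at each end in turn, over a range of inocula. Add a mitochondrial marker, markers for any other candidate sites, and negative controls.

For the split constructs, use equal parts of each strain at a summed OD600 no higher than 0.3. Examine living epidermis three days later, counting cells regardless of whether they match the ER.

With identical partners tagged at the same end, exchanging fragments recreates the same pair. If you later add a different partner, image both reciprocal pairings, since one can glow yet miss an organelle.

Report both termini, treat any location peculiar to one as tentative, and withhold "confined" until you have compared them.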